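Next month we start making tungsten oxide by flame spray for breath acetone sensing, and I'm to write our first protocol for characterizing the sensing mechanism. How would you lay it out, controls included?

I'd organize it around what you made, how it responds in breathlike gas, and why. Begin with XRD, Raman, BET and microscopy before and after annealing, typically at 500 °C for five hours. Track the epsilon and gamma phases, since epsilon is associated with acetone selectivity and usually needs Si or Cr to stabilize it.

For sensing, use three films from each of three batches, aged for several days at operating temperature. Screen 300 to 450 °C, then fix the temperature and run 0.2 to 5 ppm acetone in random order in dry air and at 50 and 90% relative humidity. Challenge with ethanol, isoprene, ammonia, hydrogen and 4% CO2. Add acetone downstream of the humidifier, or the water will absorb it.

For mechanism, vary oxygen from 1 to 20% and try acetone in nitrogen last, where a large response with poor recovery points to lattice reduction. Add operando DRIFTS for intermediates and exhaust analysis for conversion. A Kelvin probe is worthwhile if you need to separate band bending from dipoles, but the usual dry oxygen calibration can be non-monotonic on undoped gamma films, possibly because molecularly adsorbed oxygen adds its own dipole. For each composition, accept it only if resistance and work function rise reversibly with oxygen and ln R is linear in work function. Otherwise, go by the slope from acetone steps in dry air, though dipoles can hide in it.

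Controls should include a bare heated substrate, commercial WO3, undoped powder if you dope, and blank gas switches at matched flow and humidity. Repeat 1 ppm acetone daily to track drift, and write down beforehand which result would count against each mechanism. You can debug the rig on commercial powder now.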